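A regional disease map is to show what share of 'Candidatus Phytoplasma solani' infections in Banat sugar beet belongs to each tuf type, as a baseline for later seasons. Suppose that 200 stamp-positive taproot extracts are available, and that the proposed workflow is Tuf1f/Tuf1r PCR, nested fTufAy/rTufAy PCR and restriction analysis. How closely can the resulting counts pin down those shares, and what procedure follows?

A root contributes a type only if it yields enough product to digest. Let c be the fraction typed and s the share of one type among them. Its share among all the sampled infections lies between cs and cs + (1 − c), since the untyped roots could include none of that type or nothing else. The width of that range is 1 − c, so coverage is what matters.

For Pannonian sugar beet taproots, the proposed assay gives weak or absent bands nearly half the time. Taking c as 0.55 leaves 90 roots untyped and a range 45 percentage points wide. Collecting more roots would not narrow it.

Reamplifying the failures with fusAF1/tufBR1 and then fusAF2/tufBR1 recovers about nine tenths. Coverage becomes 0.55 + 0.45 × 0.9, or roughly 0.95, and the range shrinks to about five points. This arithmetic holds whatever causes the failures.

So rescue every weak or blank sample, digest all products with HpaII and TaiI in separate tubes, and score them against tuf-a, tuf-b and tuf-d references on 8% polyacrylamide. Draw the map from the combined counts.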